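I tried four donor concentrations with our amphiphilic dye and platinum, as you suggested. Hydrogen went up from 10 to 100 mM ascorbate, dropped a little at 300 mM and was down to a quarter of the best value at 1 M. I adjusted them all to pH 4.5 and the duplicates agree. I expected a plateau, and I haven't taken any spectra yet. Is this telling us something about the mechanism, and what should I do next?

Possibly, but it doesn't identify a mechanism yet. The rise fits more efficient electron transfer from the donor, while the fall means a second effect takes over. If your dye is cationic and emits on aggregation, my best bet is that excess ascorbate dissolves the aggregates, probably by replacing their counterions. The freed molecules then lose their excitation through motion. This may not hold for every dye, so check fluorescence first.

Otherwise, suspect salt: at pH 4.5, 1 M ascorbate brings roughly 0.7 M sodium ions, assuming that is your counterion, enough to restructure or precipitate an assembly or colloidal platinum. The other candidates are ascorbate or its oxidation products blocking the platinum, and coloured degradation products absorbing the light. Simple reductive quenching alone would give the plateau you expected.

I'd work in this order.

1. Compare fluorescence at all four concentrations, with DLS or microscopy, since quenching also dims emission. If particles and emission disappear together, titrate sodium iodide into the 1 M mixture until emission levels off, perhaps around 25 mM. Charge-diffuse anions pair with cationic headgroups and promote assembly, and iodide can do so without shutting down platinum. Recovered hydrogen, against a vial given water instead, supports dissolution.
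2. Run 100 mM ascorbate, 1 M ascorbate, and 100 mM with about 0.2 M sodium sulfate added, all fresh, in duplicate and at pH 4.5. If sulfate reproduces the loss, ionic strength is the likely cause. Avoid perchlorate, which can itself aggregate cationic dyes, and chloride, which binds platinum at these concentrations.
3. Take absorption spectra of those mixtures before and after irradiation, alongside donor-only blanks. Shifted dye bands suggest repacking or dissolution, a raised baseline suggests flocculation, and visible absorption in the blank reveals competition for light. Check for sediment after an hour.
4. Measure hydrogen at several early times. A low rate from the outset fits altered assembly or blocked platinum, whereas a good start that fades suggests settling, bleaching or product inhibition.
5. If salt is harmless and the spectra are unchanged, double the platinum at both donor concentrations. A disproportionate recovery at 1 M points towards the catalyst surface. Failing that, compare emission lifetimes, as very concentrated donor may intercept the excited singlet and give ion pairs that recombine unproductively.

For routine work, stay at 100 mM, and try 50 and 200 mM if you want to locate the optimum. Keep the mixing order and ageing time fixed, because assemblies formed in salt can differ from those salted afterwards. If you use iodide, add it last and skip annealing, which can grow larger, less active crystals.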